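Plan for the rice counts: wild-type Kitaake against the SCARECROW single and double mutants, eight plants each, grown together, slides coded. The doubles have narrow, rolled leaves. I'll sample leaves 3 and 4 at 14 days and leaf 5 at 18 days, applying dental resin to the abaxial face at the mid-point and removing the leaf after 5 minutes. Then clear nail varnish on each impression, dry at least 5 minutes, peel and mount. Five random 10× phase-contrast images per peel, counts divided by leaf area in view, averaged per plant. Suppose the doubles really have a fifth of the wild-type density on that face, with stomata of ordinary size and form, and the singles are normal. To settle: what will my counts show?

Dental resin flows over the leaf and sets into a negative mould that holds detail down to a few micrometres. The varnish then gives a positive copy of that surface. Rice stomata are roughly 20 to 30 micrometres long and lie in regular files, so their outlines are recognisable whether the pores are open or shut.

Could rolling make the resin miss stomata on the doubles? The resin is applied as a fluid and follows a curved surface. Where it does lose contact, it leaves a bubble or blank patch with no pavement cell outlines either, which I would see as a failed impression. To mimic a loss of stomata, it would have to copy the surrounding cells while selectively omitting the stomata. With complexes of ordinary size and form, there is no reason for it to do so. Narrow leaves will not lower the density either, since I divide by the leaf area actually in view.

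My counts should show the doubles at about 20% of the wild-type abaxial density on leaves 3, 4 and 5, with the singles close to wild type. If Kitaake gave 200 stomata per square millimetre, for example, the doubles would give about 40. Individual fields will vary as they cross veins and stomatal files, but with five fields averaged per peel and eight plants per genotype, a fivefold difference will stand well clear of that scatter.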